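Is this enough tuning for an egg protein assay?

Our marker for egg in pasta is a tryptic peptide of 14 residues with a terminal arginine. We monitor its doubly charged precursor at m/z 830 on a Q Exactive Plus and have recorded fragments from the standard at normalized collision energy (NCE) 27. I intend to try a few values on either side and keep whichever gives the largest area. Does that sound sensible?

Best answer: Yes, go ahead. The time to abandon that starting point is when a doubly charged, arginine-ending peptide is short and falls around m/z 400-460. Those fragment so readily that a direct energy of 10-12, roughly half the converted default, usually wins. At 14 residues and m/z 830, your marker is well outside that group. Try NCE 24, 27 and 30, going further if the signal is still rising at an edge, and confirm your choice with three injections in pasta digest. You may well end up staying at 27.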